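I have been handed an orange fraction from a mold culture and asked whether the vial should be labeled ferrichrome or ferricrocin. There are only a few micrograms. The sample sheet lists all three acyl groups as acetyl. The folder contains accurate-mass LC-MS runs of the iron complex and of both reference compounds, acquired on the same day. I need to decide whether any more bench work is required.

Do I need to take the iron out? I would if I were distinguishing cis from trans anhydromevalonyl groups, since those complexes share a mass and fragment alike. Here the acyl groups are acetyl, which has no such geometry, and my candidates differ by about 30.01 Da.

I can therefore use the existing runs. I will look for the protonated iron complex at m/z 741.24 for ferrichrome or 771.25 for ferricrocin, check its retention time and isotope pattern against the matching reference, and label the vial accordingly.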